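In mouse maternal separation with early weaning, the weaning diet determines whether corticosterone rises at postnatal day 21 (P21). In C57BL/6J pups separated for 4 hours daily on P2–5 and 8 hours daily on P6–13, then weaned at P14, recovery gel alone lowers weight and raises corticosterone. Moistened complete chow leaves both near the values of dam-reared controls. If you treat soft foods as interchangeable, you can lose an expected hormone rise or credit separation with a diet-dependent effect.

Nutrient deficiency is a possible explanation, since recovery gel is low in protein and fat and lacks vitamins. Pups may instead simply take in too few calories, so a vitamin-complete gel might not remove the effect. Whether daily separation contributes to the rise at all is not established. Before crediting separation, include unseparated pups weaned early onto the same diet.

To preserve growth, feed moistened complete chow, such as PicoLab 5058, and expect little or no rise in P21 corticosterone. If you already use moistened complete chow with this protocol, you need not add gel to protect P21 weight. The weaning diet is also irrelevant to samples taken before weaning, or when pups stay with the dam until sampling at P21.

To obtain elevated corticosterone, feed DietGel Recovery alone from P14. The reformulated version raises it in both sexes, whereas the discontinued original's effect is established only in males. One workable ration is one cup for up to four pups, or two for larger litters, replaced every two to three days. Expect underweight pups, set humane endpoints accordingly, and report the rise as diet-dependent.

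Do not size a chow experiment from an effect obtained on gel, even with a discount. Estimate the difference on your own diet. For 80% power at two-sided α = 0.05, you need about 16 × (SD/difference)² litters per group, where SD is the standard deviation of litter means.

With other strains, weaning ages, gels or outcomes, keep the diet consistent anyway, since that costs little. Before counting on a corticosterone rise under new conditions, split several separated litters between gel and moistened chow at weaning and compare them with dam-reared controls. If gel gives higher values than both chow and controls, the rise depends on diet.

Above all, choose the weaning diet as part of the treatment. Report its product, formulation, amount, feeding window and any access to chow, and match these whenever you replicate a result.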